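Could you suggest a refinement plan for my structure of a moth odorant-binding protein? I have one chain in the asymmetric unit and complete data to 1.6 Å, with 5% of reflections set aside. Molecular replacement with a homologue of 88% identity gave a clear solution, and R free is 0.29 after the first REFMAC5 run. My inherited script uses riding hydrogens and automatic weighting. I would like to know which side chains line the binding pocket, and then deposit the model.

Keep your script as it is, riding hydrogens included, and carry out ordinary restrained refinement. Hydrogens become a concern in REFMAC5 at resolutions worse than 3 Å, where they tend to put about half a percentage point on R free. Such data also benefit from homologue restraints followed by a separate jelly-body run. Your data extend to 1.6 Å, so they can determine the structure with standard restraints, and hydrogens will help keep contacts sensible.

1. Preserve your present free set throughout, so that R free stays comparable between rounds.

2. Check the model against your own sequence. Correct every residue left over from the search model, and rebuild loops that disagree with the density.

3. Run about ten cycles with MAKE HYDROGEN ALL, WEIGHT AUTO and individual isotropic B factors. You do not need external restraints from the homologue.

4. Work through the 2mFo−DFc and mFo−DFc maps in Coot. Repair rotamers and peptide flips, and add alternative conformations where the density shows them. Refine again after each round of building.

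5. Add waters at well-shaped peaks with plausible hydrogen-bond partners. Leave the pocket empty at first, so that waters do not disguise a bound molecule.

6. Examine any remaining pocket density. These proteins can pick up compounds during expression or crystallisation, so consider what your sample has encountered. Support any ligand you build with an omit map.

7. Try TLS refinement once the model is nearly complete, and retain it if R free improves.

8. Validate with MolProbity, looking at clashes, rotamers, Ramachandran outliers and suggested asparagine, glutamine and histidine flips.

Stop when R free has levelled off and no interpretable difference peaks remain. You can then list the pocket residues, noting any with weak density, and deposit the coordinates with the structure factors.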